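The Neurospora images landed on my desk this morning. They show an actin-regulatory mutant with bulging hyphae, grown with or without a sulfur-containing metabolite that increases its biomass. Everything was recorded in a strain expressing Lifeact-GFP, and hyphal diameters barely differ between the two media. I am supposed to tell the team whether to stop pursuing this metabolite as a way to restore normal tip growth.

Before recommending that we stop, I need unlabeled hyphae. Lifeact perturbs actin and could have reduced the bulging already, leaving little room for improvement. I know of such masking only in one yeast mutant. I will therefore compare diameters across both media, in normal and mutant strains carrying or lacking Lifeact. Any label-dependent shift means relying on unlabeled strains. Disabling an enzyme that consumes the metabolite might bring out a response too, provided I include that strain unsupplemented. Enhanced rescue would point to the unbroken compound, and needing extra would point to nutrition.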